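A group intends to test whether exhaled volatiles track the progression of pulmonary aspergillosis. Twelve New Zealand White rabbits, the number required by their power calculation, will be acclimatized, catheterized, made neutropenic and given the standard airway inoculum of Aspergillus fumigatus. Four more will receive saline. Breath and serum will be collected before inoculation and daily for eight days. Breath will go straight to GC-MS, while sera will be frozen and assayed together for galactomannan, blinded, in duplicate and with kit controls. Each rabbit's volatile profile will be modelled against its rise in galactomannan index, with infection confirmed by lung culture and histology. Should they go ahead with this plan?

Neutropenic rabbits given an airway inoculum reliably develop invasive disease, and eight days of sampling should span its progression. Culture and histology will establish infection independently of either marker, while the saline animals will help separate fungal volatiles from those caused by handling and treatment. Galactomannan tolerates frozen storage, and a blinded, duplicate, single-batch assay deals with observer bias and drift between runs.

Batching has a cost, however. Nobody will see a galactomannan value, including the baseline, until every rabbit has been used. The analysis depends on each animal starting low enough for a rise to be measurable, and nothing stated establishes that. The assay recognizes galactofuranose-containing material, which is not unique to invasive infection. Rabbits eat plant-based feed and hay that can carry fungal material, and cross-reacting antigen may reach the blood from the gut. Healthy animals from a particular supplier or on a particular diet could therefore start with a high index. This is a risk rather than an expectation, since serum galactomannan ordinarily works in this model.

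The existing controls would offer little rescue. Kit controls show only that the assay ran properly. Pre-inoculation sera and saline animals would reveal the background, but only afterwards. Subtracting a baseline handles a small, steady offset, but it cannot recover a rise hidden by fluctuating background or a saturated reading. With exactly the twelve animals that the power calculation requires, even a few unusable series would leave the study underpowered, and a shared diet could affect them all. Terminal histology could not reconstruct the daily course.

The acclimatization period allows this to be settled with one assay run and little or no delay. The group should test serum from all sixteen rabbits then, before catheterization or immunosuppression. If the indices are low, the study should proceed exactly as written. If they are raised, inoculation should wait while feed and bedding are changed and the animals retested, with persistently positive rabbits replaced.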